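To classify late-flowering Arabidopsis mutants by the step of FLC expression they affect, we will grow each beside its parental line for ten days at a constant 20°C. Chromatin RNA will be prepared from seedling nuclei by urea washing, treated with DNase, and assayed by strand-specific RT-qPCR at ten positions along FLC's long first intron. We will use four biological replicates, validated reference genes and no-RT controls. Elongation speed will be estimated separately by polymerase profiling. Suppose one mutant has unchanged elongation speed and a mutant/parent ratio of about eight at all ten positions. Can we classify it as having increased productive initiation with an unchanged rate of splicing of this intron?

The amount of intron RNA at each position reflects both how often that sequence is made and how long it stays on chromatin. Your controls deal with the main technical alternatives: DNase and no-RT reactions cover genomic DNA, strand specificity excludes COOLAIR, and parallel growth at 20°C avoids differences in cold exposure. An eightfold increase should be real.

Its cause depends on residence time. Each segment persists while polymerase travels to the end of the intron, and then until splicing and degradation remove it. With elongation unchanged, increased productive initiation raises all positions equally, as you observe. Slower splicing adds the same waiting time everywhere, which gives a larger proportional increase near the 3′ end. A flat ratio therefore seems to favor initiation, but it discriminates only if travel time is a substantial part of the total lifetime.

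The intron is about 3.5 kb long, so an assumed speed of 1 to 2 kb per minute gives a transit of roughly three minutes. If removal in the parent takes another three minutes, slowing it eightfold would give ratios rising from 4.5 to 8, which you could probably detect. If removal takes twenty minutes, the same slowing gives ratios from about 7.1 to 8, which would look flat by qPCR with no change in initiation. Even with the three-minute wait, fourfold higher initiation combined with twofold slower removal gives only 6 to 8. These times are illustrative, but your design does not measure the parental waiting time. Late flowering is consistent with more functional FLC, yet cannot show that output rose eightfold.

You cannot yet make that classification, because a substantial splicing change could be hidden in the flat profile. Use your polymerase profiling to compare normalized, sense-strand polymerase density across the FLC gene body. At unchanged speed, an approximately eightfold rise would support your classification, while a clearly smaller rise would indicate that slower intron removal contributes.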